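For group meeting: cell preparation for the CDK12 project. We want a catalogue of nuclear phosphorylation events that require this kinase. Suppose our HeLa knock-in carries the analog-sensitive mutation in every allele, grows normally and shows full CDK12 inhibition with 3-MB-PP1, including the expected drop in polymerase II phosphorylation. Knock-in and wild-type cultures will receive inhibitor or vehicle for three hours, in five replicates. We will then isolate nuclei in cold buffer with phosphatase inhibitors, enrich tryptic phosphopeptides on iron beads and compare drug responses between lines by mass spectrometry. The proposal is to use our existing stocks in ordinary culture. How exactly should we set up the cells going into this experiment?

Is there any reason ordinary cultures would hide the effect? I first wonder about uninhibited kinase. Every allele carries the mutation, inhibition is complete and polymerase II responds. That settles it. Could the mutation already be crippling the cells? Normal growth argues against that, and each line has its own vehicle baseline.

What about other targets of 3-MB-PP1? There may be some. The treated wild-type cells should reveal them, and comparing drug responses between lines should largely remove them. Could the cells soak up the inhibitor? A micromolar dose in 20 mL supplies tens of nanomoles or more. The kinase in a dish amounts to picomoles at most. The drug is in vast excess.

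Do I need to synchronise? Three hours is about an eighth of a HeLa cycle. That leaves little time for the populations to drift apart. Mitotic cells are heavily phosphorylated, but they make up only a few percent. Most also lack a nuclear envelope, so they should contribute little to a nuclear preparation. A thymidine block or starvation would add stress signalling of its own.

Will some changes be indirect? Probably, since three hours allows transcription to change. But the goal is a catalogue of events that require CDK12. Downstream events belong in it.

Is there enough material? A subconfluent 15 cm dish holds roughly ten million cells. I would expect several hundred micrograms of nuclear protein. That suits iron bead enrichment.

I see no reason for special preparation, and I am fairly confident you can go ahead with your existing stocks. Seed both lines at equal density in their usual complete medium. Grow them asynchronously to about 70 percent confluence. Use five independent cultures for each line and treatment, making twenty in all. Add inhibitor at the validated dose or matched vehicle for three hours, then isolate nuclei as planned.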